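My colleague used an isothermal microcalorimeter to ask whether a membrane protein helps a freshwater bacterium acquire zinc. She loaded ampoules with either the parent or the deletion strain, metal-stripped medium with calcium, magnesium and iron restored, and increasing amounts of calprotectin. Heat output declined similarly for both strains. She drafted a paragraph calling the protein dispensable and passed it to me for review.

Heat traces reflect metabolism, which follows whichever nutrient runs short. Because calprotectin withholds both manganese and zinc, the parent may be starving for manganese, hiding any benefit from zinc transport. The conclusion is premature.

She should repeat the titration with 25 µM manganese in every ampoule and no added zinc. That exceeds the roughly 17 µM bound by 400 µg/mL calprotectin. An uptake mutant should now trail its parent and recover when given zinc. Findings differ between laboratories, so she should verify the effect against ampoules lacking manganese.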